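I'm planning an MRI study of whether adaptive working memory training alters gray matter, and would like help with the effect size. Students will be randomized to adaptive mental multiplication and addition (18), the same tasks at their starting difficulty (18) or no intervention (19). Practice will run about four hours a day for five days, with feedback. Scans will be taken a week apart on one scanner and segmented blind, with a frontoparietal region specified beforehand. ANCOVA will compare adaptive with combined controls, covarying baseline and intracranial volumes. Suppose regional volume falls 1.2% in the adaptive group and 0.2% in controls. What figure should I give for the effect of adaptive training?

The effect is the change in the adaptive group minus the change in controls, since the controls capture scanner drift and ordinary variation over a week. Here that is −1.2% minus −0.2%, or −1.0 percentage point. Randomization means that adjusting for baseline and intracranial volumes should mainly improve precision, with only a modest shift in the estimate.

About half of your controls never attend training, so could fatigue, expectation or experimenter contact account for the difference? If those caused the whole 1.2% fall, the fixed-difficulty group, which puts in the same hours, should also fall by about 1.2%. To get a pooled fall of only 0.2%, the untrained group would then have to gain roughly 0.75% in a week, which there is no reason to expect. If the untrained group is stable, the fixed-difficulty group falls by about 0.4%, and the adaptive group still exceeds that by about 0.8 points. If both control groups fall equally, pooling changes nothing. Your numbers therefore leave little room for attendance effects, and showing all three group means will let readers see this.

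Report a reduction in regional gray matter volume of about 1.0 percentage point with adaptive training relative to the combined controls, using the adjusted ANCOVA estimate and its 95% confidence interval as the final figure.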